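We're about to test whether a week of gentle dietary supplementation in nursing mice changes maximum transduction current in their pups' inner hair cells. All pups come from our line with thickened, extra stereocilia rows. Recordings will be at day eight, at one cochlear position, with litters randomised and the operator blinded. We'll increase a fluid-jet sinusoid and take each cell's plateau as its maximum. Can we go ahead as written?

Most reviewers would ask about operator bias in a hand-adjusted stimulus, but your blinding covers that. What catches my eye is that a plateau is standing in for full capacity in something that the test itself can break. If the load is unevenly distributed, the highest reading may mark the start of damage, with part of the capacity never called upon.

In your line, the jet probably leaves some rows understimulated, and a harder sinusoid can separate them before every channel has been recruited. Both groups could read low, and the errors needn't cancel. Added current might stay hidden, or a diet that merely made bundles sturdier might seem to increase their maximum.

I'd amend the stimulus first, keeping the sinusoid below the drives that separate rows in pilots and inserting an excitatory step between two identical bursts. This can draw out further current without damage, though it may not work equally well in every line, so you'll have to learn the size of any gain yourselves.

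Try bursts of five cycles at 50 Hz around a 100 ms step toward the tallest row. Bring the step up cautiously from a quarter of the peak drive until the second response grows no more. Use identical timing in both groups, include pairs with no step, and reject sweeps after splitting or lasting current loss. Then compare the groups on their largest reproducible currents and on the ratio of second to first response. Wherever the step lifts that ratio above one, the original plateau was probably short of the maximum.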